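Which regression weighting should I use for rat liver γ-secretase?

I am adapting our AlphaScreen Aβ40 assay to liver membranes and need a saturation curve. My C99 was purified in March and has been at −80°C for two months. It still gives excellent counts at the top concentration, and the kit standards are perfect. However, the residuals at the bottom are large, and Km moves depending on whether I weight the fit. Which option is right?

**Best answer:** Rerun the curve with C99 straight off the column before choosing any weighting. Neutralize it, measure its concentration and start the reactions right away.

Weights deal with unequal variance, but your bottom points may be biased. After freezing, and especially past a week, C99 can still be cleaved well at saturation while the low end scatters or jumps. The working explanation is that clumped Aβ pulls extra beads together. Kit standards don't behave that way, so they can look perfect throughout.

To check your own samples, take several low-substrate reactions through a twofold dilution series and read them promptly. Keep Aβ within the linear range, roughly 0.25–20 nM. Put equal C99 in samples and standards, preferably below 5 nM, since it suppresses the signal. Back-calculated concentrations should match within replicate error. Fit only data that pass, and purify again if no dilution range does.

This advice traces to one lab's qualitative experience, and it can't tell you whether your present Km is too high or too low.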